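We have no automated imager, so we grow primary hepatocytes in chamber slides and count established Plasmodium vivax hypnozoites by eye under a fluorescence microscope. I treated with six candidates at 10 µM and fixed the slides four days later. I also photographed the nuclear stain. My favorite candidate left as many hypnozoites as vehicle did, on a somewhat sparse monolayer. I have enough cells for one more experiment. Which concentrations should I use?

Most people would go up to 30 or 50 µM, reasoning that the dose was too weak. With a thinning monolayer, go down first. Your eyes, like an imager, count damaged parasites until they are cleared, and ailing hepatocytes often appear to stop clearing them. Counts can dip at moderate doses and recover at toxic ones, so adding more could hide activity further.

Count nuclei in your photographs now. Any candidate roughly 20% or more below vehicle is unresolved, whatever happened to its hypnozoites. Repeat those at 10, 1 and 0.1 µM beside vehicle and 200 nM nigericin, scoring enough area for 40–50 hypnozoites per vehicle chamber. Calculate inhibition as 100 × (vehicle − test)/(vehicle − nigericin).

Look for inhibition above about 75% with nuclei intact, and confirm it with a full duplicate dilution series when cells allow. Your favorite may well prove merely toxic.

This pattern comes from one platform, and its cause is not settled. Keeping the 10 µM chamber lets you check whether rebound and host damage coincide on your slides.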